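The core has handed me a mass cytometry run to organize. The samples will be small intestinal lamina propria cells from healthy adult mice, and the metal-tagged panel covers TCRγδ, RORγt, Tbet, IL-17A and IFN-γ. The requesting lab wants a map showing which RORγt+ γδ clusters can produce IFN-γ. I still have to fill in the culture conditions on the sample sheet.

Metal tags can only detect what the cells have made, and PMA/ionomycin alone would leave these clusters almost blank for IFN-γ. IL-12 would underfill the IL-17A/IFN-γ double-positive cluster. I'll therefore specify mouse IL-23 at 40 ng/mL for 3 hours at 37°C without transport inhibitor, then add PMA (50 ng/mL), ionomycin (750 ng/mL) and monensin (GolgiStop, 1 µL/mL) for 3.5 hours. I'll count both IFN-γ-positive subsets and subtract monensin-only background. Since evidence on the gap between cytokines is sparse, one matched aliquot will get IL-12 at 20 ng/mL instead.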